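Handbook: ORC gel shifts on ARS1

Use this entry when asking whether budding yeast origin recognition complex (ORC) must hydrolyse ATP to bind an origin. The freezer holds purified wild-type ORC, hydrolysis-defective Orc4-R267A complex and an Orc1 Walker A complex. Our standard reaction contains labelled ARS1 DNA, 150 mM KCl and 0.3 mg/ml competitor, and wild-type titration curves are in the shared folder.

1. Make the main comparison wild type with ATP against wild type with ATPγS. The analogue suppresses hydrolysis while supporting similar binding. R267A looks normal in mild footprinting assays, but in our buffer it lacks wild type's roughly sevenfold ATP stimulation, making hydrolysis seem necessary.

2. Run any mutant beside wild type with ATP, ATPγS and no nucleotide, because validation in another buffer may not carry over. Treat nucleotide-free mixes with apyrase before adding ORC to remove stray ATP.

3. Include the Walker A complex to mark poor binding, and a disrupted-site probe to check specificity.

4. Calculate shifted/(shifted + free) from the single-ORC band. Normalise to wild type with ATP on that gel, since gels vary.

5. Divide each protein's binding with ATP by its binding without. Below saturation, a ratio near one means stimulation is lost.

6. If R267A fails where wild type with ATPγS succeeds, do not blame lost hydrolysis, because both suppress it.

7. Check turnover during long incubations, since ATPγS is slowly hydrolysed.

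Evidence for the defect covers one origin, so repeat these checks with each new probe.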